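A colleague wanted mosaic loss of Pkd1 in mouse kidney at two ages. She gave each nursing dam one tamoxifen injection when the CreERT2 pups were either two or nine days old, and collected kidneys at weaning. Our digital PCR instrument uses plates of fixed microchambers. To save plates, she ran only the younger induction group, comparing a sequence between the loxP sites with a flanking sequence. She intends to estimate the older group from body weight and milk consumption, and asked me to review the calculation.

That estimate could exceed measured deletion tenfold or more. For kidney Pkd1, expect roughly a quarter of floxed alleles to read as deleted after day 2 induction, under a tenth a few days later, and around 1% after the first week. Growth does not account for so steep a fall. Its cause is unknown and the evidence is narrow, so she needs her own measurements.

1. Pilot each induction day and dose at Pkd1 itself, since a Rosa26 reporter may behave differently. If substantial deletion is essential, use day 1 or 2 and adjust the dose there, expecting a plateau.
2. Sample several litters. Use Cre-positive flox/+ littermates if a rearranged null allele distorts copy counts.
3. Run both amplicons in duplex at about 100 ng DNA per 25 µL, within the instrument's loading range. Percent deletion is 200 × (1 − R/R0), where R is inside/outside and R0 is its wild-type value. For flox/flox mice, replace 200 with 100.
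4. Establish the detection limit with undeleted controls. In heterozygotes, 1% deletion moves R by just 0.005, while a standard deviation of 0.02 equals four percentage points. Report values within the noise as upper bounds that assume no excised DNA remains.
5. Confirm both ages with a calibrated assay across the recombined junction. Excised DNA can survive as circles that the inside amplicon scores as intact, whether the partitions are chambers or droplets.
6. Size the day 9 assay for 1% or less. At 1%, 100 ng of heterozygous DNA contains about 170 deleted copies, and only some reach readable chambers. Combine wells to reach 100 junction positives, giving about 10% counting error.
7. Include day 2 and uninduced samples in the run, and establish comparable deletion before attributing milder disease to age.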